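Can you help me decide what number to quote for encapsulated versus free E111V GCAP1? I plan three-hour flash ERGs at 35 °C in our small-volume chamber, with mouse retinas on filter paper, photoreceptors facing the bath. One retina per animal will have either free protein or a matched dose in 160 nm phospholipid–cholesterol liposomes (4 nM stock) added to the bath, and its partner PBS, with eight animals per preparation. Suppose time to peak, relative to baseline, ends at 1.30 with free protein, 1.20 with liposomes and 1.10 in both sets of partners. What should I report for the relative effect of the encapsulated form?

Let's first write down what we'd see if the treatment did nothing. Time to peak reflects phototransduction kinetics, which also drift with temperature and time in the chamber. The partners tell us that an inactive treatment would end at 1.10. Dividing that out gives 1.30/1.10 = 1.18 for free protein and 1.20/1.10 = 1.09 for liposomes. We therefore compare 9% slowing with 18%. Dividing 1.20 by 1.30 to get 92% would mostly compare the shared baseline.

Could the filter paper be catching liposomes and hiding a larger effect? It would have to intercept or adsorb about half the dose to explain the gap, assuming a proportional response. But the photoreceptors face the bath, so liposomes reach them without crossing the paper. Its pores are also generally much larger than 160 nm. Some adsorption at exposed edges is possible, but losing half the dose that way is unlikely.

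What else could move the peak? The 4 nM presumably counts vesicles, and at roughly 200,000 lipids each, that is around 1 mM lipid before dilution. Lipid exchange could affect kinetics, and PBS partners cannot separate that from the cargo's action. We have no evidence here of its size or direction. It leaves the comparison between the two preparations valid, but we would need empty liposomes before assigning the whole 9% to delivered protein or calling the ratio a delivery efficiency.

We should report that, at matched dose and three hours, the liposomal preparation produced about half the effect of free protein, slowing time to peak by 9% versus 18% relative to paired controls. We can calculate each animal's treated-to-partner ratio and put an interval on the comparison. Since both effects are small, that interval may be wide, so "about half" is the appropriate precision.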